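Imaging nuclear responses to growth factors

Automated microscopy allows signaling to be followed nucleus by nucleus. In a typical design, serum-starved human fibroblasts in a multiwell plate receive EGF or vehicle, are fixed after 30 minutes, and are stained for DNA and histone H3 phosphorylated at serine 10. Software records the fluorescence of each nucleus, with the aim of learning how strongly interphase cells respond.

Antibody choice matters most here. EGF detectably raises serine-10 phosphorylation in these cells on tails bearing dimethyl-lysine 9, a combination invisible to many H3S10ph antibodies. Responding nuclei may consequently look unchanged. Stain for H3K9me2S10ph, using a reagent that binds that peptide while ignoring unmodified and singly modified versions, and stain sister wells for conventional H3S10ph. Exclude mitotic cells, which are rich in the dual mark, and compare each stain with its own vehicle control. Results across laboratories conflict, so use the paired wells to verify the pattern locally.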